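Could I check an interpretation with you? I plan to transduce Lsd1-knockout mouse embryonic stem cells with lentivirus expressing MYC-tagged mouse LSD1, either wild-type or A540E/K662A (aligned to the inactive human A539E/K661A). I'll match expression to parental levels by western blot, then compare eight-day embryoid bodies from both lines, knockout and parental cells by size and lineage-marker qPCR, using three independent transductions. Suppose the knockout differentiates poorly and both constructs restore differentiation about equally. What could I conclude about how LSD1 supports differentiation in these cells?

LSD1 does two kinds of work. It uses FAD to remove methyl groups from substrates such as mono- and dimethylated H3K4, and it helps hold together complexes containing CoREST and HDAC1/2, which transcription factors recruit to chromatin. A knockout loses both functions. Your mutant should lose the chemistry while keeping the protein's fold and partners, since the lysine supports the flavin reaction and the added glutamate disrupts how the histone tail sits in the active site.

The thing I'd ask myself is whether mutations borrowed from the human enzyme could leave the mouse one active enough to rescue. For that, the two active sites would need to differ meaningfully. But mouse and human LSD1 are nearly identical, the catalytic residues are conserved, and your alignment accounts for the one-residue shift in numbering. I would be more hesitant about the lysine substitution alone, which can leave some activity on nucleosomes, but you have both changes. You are also matching parental expression, so there is no large excess of protein to turn a trace of activity into a useful amount. Residual demethylation is therefore a poor explanation for rescue as good as wild type.

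The rest of the comparison follows readily. Wild-type rescue ties the knockout's defect to loss of LSD1, the parental cells show how complete the recovery is, and three independent transductions make a chance integration effect unlikely.

So you could conclude that these cells need the LSD1 protein for normal embryoid body differentiation, but that its demethylase activity is largely dispensable for the growth and lineage-marker expression you measured over eight days. That points to a non-catalytic role, most plausibly as a scaffold for complexes such as CoREST-HDAC, although the rescue itself does not identify which partner matters.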